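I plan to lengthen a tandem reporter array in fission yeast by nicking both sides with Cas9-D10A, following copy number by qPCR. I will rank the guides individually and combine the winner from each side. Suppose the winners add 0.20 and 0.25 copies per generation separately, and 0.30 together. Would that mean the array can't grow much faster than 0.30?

No, it would give me the speed of one pair. At the native CUP1 array of budding yeast, two strong guides can beat either alone yet fall short of their sum, while a strong guide with a moderate partner can go two to three times as fast as that pair. Even an almost inactive partner can help. Whether fission yeast behaves this way is something I have to check before calling anything a ceiling.

So I need more pairs. I'll hold the 0.25 guide fixed and combine it with the 0.20 guide and, in parallel, with two lower-ranked guides from that same opposite side. Each guide also gets run singly, along with a non-targeting control, all in triplicate in the final reporter strain. For each culture, I'll subtract starting copies from final copies and divide by the generations elapsed.

That absolute rate is what counts, because two poor guides could exceed their sum and still crawl. If a lower-ranked partner beats 0.30, I'll switch to it. Otherwise I'll keep my original pair.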